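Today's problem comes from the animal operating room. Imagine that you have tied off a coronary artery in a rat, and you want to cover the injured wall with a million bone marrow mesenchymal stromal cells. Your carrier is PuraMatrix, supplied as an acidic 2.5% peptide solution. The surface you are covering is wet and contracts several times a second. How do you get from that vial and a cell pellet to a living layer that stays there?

Most of you would reach for sodium hydroxide and bring the peptide to pH 7, and you would kill more cells by doing so. Base produces dense aggregates, which we suspect do the damage. You might then sonicate them, and viability would recover. That milky product even sticks to a slide, yet nearly all of it is gone from the heart in an hour. The peptide probably has to complete its assembly where it will sit.

So add no base. With cells in Hanks' balanced salt solution, the mixture is at pH 4–5, and they cope with that for an hour. Body fluids presumably neutralize it afterward.

Give your attention to concentration, and aim for 0.8–1.0%. Below that the gel holds badly, and from 1.2% upward cells start dying within ten minutes.

Begin by sonicating the plain stock so that you can pipette it. Stock volume equals final volume times target concentration divided by stock concentration, so 80 × 0.8 ÷ 2.5 gives about 26 microliters. Make that up to 40 with concentrated sucrose, so that this portion contains about 10% sugar. Sugar does not start gelation, whereas salt does. Separately, suspend your million cells in 40 microliters of Hanks' solution. When the heart is in view, gently pipette the two together and spread the mixture one drop at a time. You have at least twenty minutes of working time.

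Before relying on it, make three checks. At several concentrations, stain for dead cells at ten and sixty minutes alongside saline controls. Next, stand a slide carrying 20 microliters upright for five minutes, and reject whatever runs. Finally, look for labeled cells on a beating heart after an hour with the chest closed, because only that tests retention. Acid-sensitive cells, longer waits, different peptides and different organs all require fresh testing.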